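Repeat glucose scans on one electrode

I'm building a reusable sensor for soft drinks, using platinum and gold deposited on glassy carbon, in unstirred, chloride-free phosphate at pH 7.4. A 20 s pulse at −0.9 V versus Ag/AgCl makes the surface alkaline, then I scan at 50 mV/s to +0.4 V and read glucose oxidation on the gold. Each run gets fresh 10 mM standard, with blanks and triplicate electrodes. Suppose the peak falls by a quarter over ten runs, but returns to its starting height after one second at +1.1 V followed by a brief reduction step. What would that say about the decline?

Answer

The useful clue is what one second at +1.1 V can undo. It oxidizes both metal surfaces and removes many adsorbates, and the reduction then restores bare metal. It cannot replace particles that have fallen off the carbon. Anodic treatment can roughen gold and disguise lost area, but one short excursion in chloride-free phosphate should do little of that, and landing back at the starting height would be quite a coincidence.

Glucose depletion is worth considering in an unstirred cell, as is a drifting local pH. However, you supply fresh standard for every run, so neither a depleted layer nor spent solution carries over. Accumulated gold oxide is also a poor explanation, because every measurement begins with twenty seconds at −0.9 V, which would reduce it. Your recovery needs something that this long cathodic pulse does not already provide, and that points to the oxidation step.

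What survives is material building up on the surface. Strongly adsorbed glucose products are the natural suspects, since a scan ending at +0.4 V may never clear them. They could block the gold directly, or foul the platinum so that it generates less hydroxide and the gold sees a less alkaline solution. Trace metals plated from the buffer during the pulse could behave similarly and also strip anodically. The recovery does not distinguish these, so I would avoid naming the adsorbate or the affected metal, but the practical remedy is the same.

I would therefore take the decline as reversible surface fouling, with little or no permanent catalyst loss over those ten runs, and I am fairly sure of that if all three electrodes recover. Build the oxidation and reduction into every measurement. Since repeated oxide cycling carries a risk of slowly dissolving or rearranging the deposit, keep a periodic 10 mM standard in the sequence when you move on to drinks, so any lasting drift shows up.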